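**Study guide: present but unseen**

A microscopist who finds antibody fragments only on single subunits of the HIV envelope protein would naturally assume that they break up its three-part assembly. More probably, neighbouring subunits cover their site while the assembly is closed. A version that opens more readily can show them bound to intact assemblies.

Vaccine researchers staining cells for that protein meet a related problem. A sugar chain can shield an antibody's site, so a plentiful protein barely stains, although antibodies directed elsewhere reveal it. In both cases, binding depends on access.

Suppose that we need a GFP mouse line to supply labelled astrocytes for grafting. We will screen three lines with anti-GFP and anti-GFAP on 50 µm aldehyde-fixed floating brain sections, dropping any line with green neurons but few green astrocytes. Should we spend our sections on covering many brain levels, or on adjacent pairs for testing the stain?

This screen also treats poor binding as absence, so anything obstructing the site will make the target seem rare.

| Envelope protein | Brain sections |
|---|---|
| Antibody's site | GFP epitope |
| Subunit or sugar in the way | Probably fixation crosslinks |
| Missed protein or assembly | Missed astrocytes |

More levels would repeat the error, and could cost us a useful line. Choose the pairs. Here we treat the tissue instead of changing the protein or antibody.

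Astrocytes expressing GFP can stain faintly beside bright neurons. Before blocking, heat one section of each pair in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes. Treat transgene-negative tissue both ways too, and image everything identically. If more astrocytes become positive while negative tissue stays blank, judge every line on heated sections.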